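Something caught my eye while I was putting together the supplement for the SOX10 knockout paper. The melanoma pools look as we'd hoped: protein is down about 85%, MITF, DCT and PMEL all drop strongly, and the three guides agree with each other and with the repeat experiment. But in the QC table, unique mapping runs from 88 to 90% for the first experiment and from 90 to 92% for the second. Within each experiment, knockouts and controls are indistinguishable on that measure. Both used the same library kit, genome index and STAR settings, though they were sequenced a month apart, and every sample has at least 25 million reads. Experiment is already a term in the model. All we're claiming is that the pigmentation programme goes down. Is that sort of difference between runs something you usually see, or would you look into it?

That's ordinary variation between runs, and I wouldn't look into it. Unique mapping of 88 to 92% is good, and a shift of about two points is common between libraries prepared or sequenced separately, even with the same kit and pipeline. Small differences in read quality, insert size or residual ribosomal RNA are enough to produce it.

It would matter if mapping tracked with genotype, but your knockouts and controls are indistinguishable within each experiment, and the experiment term accounts for shifts shared by a batch. With good depth, protein down about 85%, and three guides agreeing across two experiments, your claim that the pigmentation programme goes down is well supported.

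Keep the per-sample values in the QC table, state in the methods that the experiments were sequenced separately and that experiment was included in the model, and carry on with the supplement.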